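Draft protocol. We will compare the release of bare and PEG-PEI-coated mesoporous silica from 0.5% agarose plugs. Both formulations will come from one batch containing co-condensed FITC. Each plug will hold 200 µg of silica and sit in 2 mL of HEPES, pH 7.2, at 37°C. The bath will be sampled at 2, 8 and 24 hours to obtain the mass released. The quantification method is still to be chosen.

Comments. A shared batch makes a shared calibration tempting, but one arm is modified after labelling. When a modification affects how a signal arises, the same quantity no longer gives the same reading. Rapid antibiotic tests meet this problem when they infer death from dye entry: with an enhancer present, ampicillin makes even resistant cells look dead, perhaps by loosening their walls.

In this protocol the coating suppresses the fluorescein signal, so coated particles would seem to stay in the gel after they had escaped. Do not count on their positive charge to brighten them. Adsorbed PEG-PEI can make them some 5 to 20 times dimmer in neutral buffer, although the range is provisional. Please add these steps.

1. Read both formulations at equal silica concentration and one gain, and record (coated − blank)/(bare − blank).
2. Dilute standards from each loading suspension in buffer that has bathed a particle-free plug.
3. Add NaOH to 1 M in samples, standards and blanks, and rock overnight to dissolve the silica.
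4. Measure emission at 520 nm with excitation at 490 nm.
5. Calculate concentration as (signal − blank)/slope from the matching curve, noting that any leaked dye is counted too.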